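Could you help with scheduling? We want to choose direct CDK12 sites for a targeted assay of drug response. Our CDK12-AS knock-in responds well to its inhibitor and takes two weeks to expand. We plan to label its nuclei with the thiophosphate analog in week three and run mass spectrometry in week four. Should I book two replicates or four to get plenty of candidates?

Both options assume that a line good for shutting an enzyme down will also deliver plenty of that enzyme's product. Those are separate properties. When yield is too low, every repeat inherits the same deficit, so replication does little to reveal what is missing.

With CDK12-AS at endogenous levels, nuclear labeling can be faint enough to miss even the polymerase II C-terminal domain. Whether that reflects too little kinase or sites already bearing phosphate is unresolved. And since you should keep only sites seen in every replicate, four weak samples could leave fewer candidates than two.

Move the booking, and use the time to raise the labeling, which the inhibitor response doesn't vouch for. Introduce additional tagged CDK12-AS into the knock-in, establish by immunoblot that expression is higher, and confirm that cyclin K co-immunoprecipitates. Allow for a thiophosphate ester blot of alkylated aliquots, which should show a clear specific gain over the original line. Then book at least two replicates of about 1 mg of nuclear protein, plus negative controls. As extra kinase can reach nonphysiological targets, leave time to check that your chosen sites respond to inhibitor at endogenous kinase levels.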